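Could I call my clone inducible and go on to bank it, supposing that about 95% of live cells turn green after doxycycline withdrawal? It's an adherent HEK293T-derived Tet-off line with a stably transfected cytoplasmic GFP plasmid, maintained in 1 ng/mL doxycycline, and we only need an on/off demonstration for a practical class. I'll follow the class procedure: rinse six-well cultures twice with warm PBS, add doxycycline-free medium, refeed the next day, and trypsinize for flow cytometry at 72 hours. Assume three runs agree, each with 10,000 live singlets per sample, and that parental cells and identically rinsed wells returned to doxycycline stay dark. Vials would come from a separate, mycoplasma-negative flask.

Two milliliters of medium at 1 ng/mL puts about 2 ng of doxycycline in a well. If each aspiration leaves 50 to 100 µl, every 2 ml replacement dilutes it twenty- to fortyfold. Two rinses and fresh medium give at least an 8,000-fold reduction, to around 0.1 pg/mL or less, far below a repressing concentration.

Could drug held in cells or on the plastic leak back? That can stall Tet-off induction, particularly after maintenance at a hundred or a thousand times this dose. Here, even 1% retention would return only about 10 pg/mL, and the next day's feed would remove most of that. More decisively, residual drug would keep cells dark, so 95% turning green would itself show that the washout was adequate.

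Is there enough time? Two full days remain after refeeding, while GFP accumulates over hours and matures faster still. Trypsin does not reach a cytoplasmic protein in intact cells, so harvesting should preserve the signal.

Could the green have another cause? Dark parental cells establish the autofluorescence background, and gating on live singlets excludes dead cells and clumps. The wells rinsed identically and returned to doxycycline experience the same handling yet stay dark, which rules out both constitutive fluorescence and induction by rinsing. With 10,000 events, the sampling error on 95% is about 0.2 percentage points, negligible beside the switch, and three agreeing runs cover variation between days.

Do the remaining 5% matter? They might be slow responders or cells that have silenced the plasmid, but nineteen green cells in twenty makes an unmistakable demonstration. Further silencing over long culture is a risk that favors freezing promptly. The vials come from a separate, mycoplasma-negative flask, so the banked cells need not recover from induction, and the test uses the very procedure the students will follow.

On those results, you can call the clone inducible and bank it as planned.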